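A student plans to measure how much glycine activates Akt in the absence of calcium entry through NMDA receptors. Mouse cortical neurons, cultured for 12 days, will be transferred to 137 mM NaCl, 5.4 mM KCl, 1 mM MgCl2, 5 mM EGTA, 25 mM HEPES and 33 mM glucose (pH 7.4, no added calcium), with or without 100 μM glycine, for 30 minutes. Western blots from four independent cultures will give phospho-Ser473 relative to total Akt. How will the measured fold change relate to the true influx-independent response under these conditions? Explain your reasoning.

I first ask what calcium removal with EGTA relies on. It is a long-standing method for cells and isolated tissues, and it works best when the bath reaches every surface, the chelator greatly exceeds the calcium, and the pH is controlled. A cortical monolayer in 5 mM EGTA and 25 mM HEPES meets those conditions, with no thick tissue to trap calcium.

Could some calcium still slip through NMDA receptors, given that EGTA binds slowly? That slowness matters inside cells, near the mouth of a channel delivering a sudden calcium flux. Here the chelator is outside and has already equilibrated with the bath. Even with 50 μM total calcium from contamination and carryover, I estimate roughly 1 nM free calcium, about a millionfold below normal and below resting cytosolic levels. Meaningful entry would need orders of magnitude more. The 1 mM magnesium further limits channel current, and no glutamate is added. I can dismiss this explanation.

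I also wonder whether neurons tolerate the treatment as well as hardier cells do. Calcium withdrawal can increase excitability and deplete stores, and leaving growth medium can lower basal Akt phosphorylation. However, the retained magnesium and glucose make gross deterioration within 30 minutes unlikely, and both groups experience the same buffer. These changes could make the response differ from that in normal medium, but they are part of the conditions the student is asking about.

I therefore expect the ratio of phospho-Ser473 to total Akt with glycine, divided by that without glycine, to be a fair estimate of the true influx-independent response at 30 minutes, provided the blots are in their linear range. It should not be appreciably inflated by residual calcium entry, and the plan stands. Showing that NMDA receptors themselves mediate the response would be a separate experiment.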